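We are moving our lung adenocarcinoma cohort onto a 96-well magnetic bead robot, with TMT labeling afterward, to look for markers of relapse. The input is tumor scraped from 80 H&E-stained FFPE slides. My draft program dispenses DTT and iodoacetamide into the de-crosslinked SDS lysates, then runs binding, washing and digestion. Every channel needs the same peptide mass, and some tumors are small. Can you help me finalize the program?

Move both reagent additions to after the protein washes. With H&E material, your draft could sacrifice as much as 80% of the digest, leaving small tumors unable to fill a channel. Eosin is probably responsible, and neither automation nor later labeling avoids the problem.

Program the SP3 binding first, using ten parts beads to one part protein by mass, 2.5 volumes of acetonitrile and 10 minutes of mixing. Follow with two 70% ethanol washes and one acetonitrile wash. Release the beads into 80 µL of 50 mM ammonium bicarbonate. Now run 10 mM DTT at 50 °C, cool, and run 20 mM iodoacetamide at 22 °C in the dark, allowing 45 minutes each. Digest, then clean the peptides thoroughly, since leftover ammonium competes for TMT reagent.

This rests on limited work in brain, so pilot both programs on matched stained and unstained lung from several patients. Assay peptides by fluorescence before equalizing the channels, which would mask any shortfall. With the revised program, equal amounts of stained and unstained tissue should yield about the same.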